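Researchers add kanamycin to keep engineered DNA in the bacterium Rhodopseudomonas palustris. With some constructs, however, cultures grow while most cells apparently lack that DNA, perhaps because the drug kills too slowly. Output then looks disappointingly low.

Researchers removing the ESX-5 secretion system from slow-growing mycobacteria meet another surprise. Only cells with leaky outer membranes survive its loss, so the recovered mutants carry unrelated defects. In each case, successful growth conceals a way around the intended constraint.

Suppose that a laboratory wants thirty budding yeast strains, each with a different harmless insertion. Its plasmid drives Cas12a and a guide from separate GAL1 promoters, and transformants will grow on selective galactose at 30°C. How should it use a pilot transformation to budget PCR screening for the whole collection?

The constraint here is the cost of nuclease and DNA repair. The way around it is recombination between the promoters, which probably removes editing machinery while preserving growth under selection. A pilot based on the handsomest colonies would underestimate attainable editing and inflate the budget.

With two GAL1 promoters, pick small colonies, even for harmless edits. Single-GAL1 plasmids show no such link with size. Plate sparsely, wait four to five days, and genotype twelve small colonies, plus several large ones for comparison. If the small colonies' edited fraction is p, screening ln(0.05)/ln(1 − p), rounded up, gives a 95% chance of a positive. At p = 0.3, provisionally budget nine small colonies per strain, or 270 reactions.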